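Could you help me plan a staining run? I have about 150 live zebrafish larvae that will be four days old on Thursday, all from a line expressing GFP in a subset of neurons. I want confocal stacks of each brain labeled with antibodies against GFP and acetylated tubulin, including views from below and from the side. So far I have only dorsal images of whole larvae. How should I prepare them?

Most people would fix in paraformaldehyde and dissect away the eyes, jaw and gills that block those views. At roughly five minutes each, that would cost you over twelve hours. Instead, make the batch fall apart by fixing in trichloroacetic acid (TCA) and digesting with collagenase. Decide before Thursday, because paraformaldehyde-fixed larvae may not respond the same way.

Anesthetize the larvae and fix overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton X-100). Wash several times in PBST, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. Stop with several PBST washes as soon as they start breaking up, or at 20 minutes. Swirl gently in a dish of PBST and collect the released brains. Block and stain without methanol or proteinase K.

Both your antibodies suit this preparation, although some other antigens and bright-field detail suffer. Yield has not been quantified, so first digest a few larvae at room temperature, count the intact brains and check that their tubulin-stained tracts are continuous.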